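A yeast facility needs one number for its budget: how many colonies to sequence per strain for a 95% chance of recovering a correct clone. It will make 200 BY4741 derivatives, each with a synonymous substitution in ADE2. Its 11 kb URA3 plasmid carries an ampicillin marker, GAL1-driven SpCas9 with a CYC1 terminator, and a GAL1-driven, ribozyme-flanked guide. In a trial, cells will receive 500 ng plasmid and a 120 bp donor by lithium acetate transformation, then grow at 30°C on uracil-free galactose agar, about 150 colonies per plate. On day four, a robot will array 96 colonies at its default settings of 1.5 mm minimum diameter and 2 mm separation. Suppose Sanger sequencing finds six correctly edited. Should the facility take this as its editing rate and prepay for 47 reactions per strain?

The arithmetic holds. At 6 in 96, or 6.25%, 47 colonies give a 95% chance of at least one correct clone. However, six successes are compatible with rates from roughly 2% to 13%, and one guide and donor cannot represent 200 edits. Those uncertainties already argue against a commitment of 9,400 reactions, but a larger trial could narrow them and still mislead if it sampled the wrong colonies.

A synonymous ADE2 change should not itself impair growth or alter colour, so the edit is unlikely to bias recovery. Recutting could lower the yield if the substitution leaves the target intact, but that depends on designs not given here. Crowding is modest at 150 colonies per plate, and the separation rule should be largely indifferent to genotype.

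The diameter rule is harder to dismiss. Cas9 is induced while the colonies form, so a cell with a working system must survive cutting and repair, and bear continued expression, on a carbon source that already slows growth. A cell that has lost cutting activity but kept URA3 avoids some or all of that cost. The plasmid offers a plausible route, since its two GAL1 promoters could recombine and, if directly repeated, delete the intervening cassette. Colonies reaching 1.5 mm by day four may therefore be enriched for unedited escapers, with edited clones among those the robot ignores.

This bias is a risk rather than a finding. Six in 96 would still describe the robot's picks, and production at the same settings might reproduce it perfectly, while the facility paid for several times the sequencing it needed. If small colonies were, for illustration, 50% correct, five per strain would suffice. Nothing in the trial tests whether size and editing are independent.

The facility should not adopt this rate or prepay for 47. It should first hand-pick about 24 colonies below the cutoff from the same plates and compare their sequences with the robot's set, then confirm the better picking rule on a handful of different edits and budget from that yield. Confidence is high that prepayment is premature, and moderate that smaller colonies will prove better.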